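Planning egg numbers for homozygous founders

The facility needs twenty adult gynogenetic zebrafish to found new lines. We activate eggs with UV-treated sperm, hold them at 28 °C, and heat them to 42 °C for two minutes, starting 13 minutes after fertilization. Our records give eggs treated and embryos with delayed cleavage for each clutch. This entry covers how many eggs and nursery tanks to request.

Move the shock to 18 minutes and run a pilot before budgeting. Delayed cleavage overstates usable fish, because most stalled embryos are abnormal or dead within a day.

1. Fix unheated embryos every two minutes from 10 to 30 minutes, staining DNA, α-tubulin and γ-tubulin. Locate the brief gap between pronuclear fusion and first prophase, when heat is best tolerated. At 13 minutes, the pronuclei are still converging and tolerance is poor.
2. Shock siblings from several clutches at two-minute steps around that gap, including 13 and 22 minutes, because local timing can shift.
3. Keep clean one-cell and two-cell stalls, since either can thrive. Verify 50 chromosomes and no paternal marker.
4. Multiply the successive fractions that stall cleanly, look normal at one day, inflate swim bladders and reach adulthood. Divide twenty by this product to estimate eggs, and book tanks for the expected swimming larvae.

Allow for losing around three quarters of those larvae, possibly more. Better adult survival or yield per egg at 18 minutes is unproven, so budget from your own counts.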